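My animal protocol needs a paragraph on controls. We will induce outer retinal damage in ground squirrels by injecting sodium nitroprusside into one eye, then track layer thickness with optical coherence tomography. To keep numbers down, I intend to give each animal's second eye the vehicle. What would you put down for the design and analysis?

Using the second eye as the control is customary, but nitroprusside can thin that retina too, concealing some or all of the damage. Request a randomized group receiving vehicle bilaterally. Specify preinjection scans of all eyes, and define loss as (baseline − follow-up)/baseline, measured at two weeks or later. With the animal as your unit, subtract the vehicle group's average loss from the drug-injected eyes' average. List second-eye injury as another endpoint, tested against that same group. It is too poorly characterized for any fixed correction to replace those animals.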